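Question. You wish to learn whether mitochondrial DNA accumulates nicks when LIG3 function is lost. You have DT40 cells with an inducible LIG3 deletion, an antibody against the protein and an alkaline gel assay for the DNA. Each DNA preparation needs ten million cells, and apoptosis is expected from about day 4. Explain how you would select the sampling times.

Model answer. The design needs some indicator that a function has ended. An indicator of mere presence tends to place that moment too late, because being detectable requires less than being functional. For example, nerve branches in poorly flying mutant flies still stain along their whole length while their synapses are losing essential proteins.

A western could similarly overstate LIG3 function. Waiting for a blank lane would push sampling into apoptosis, when DNA damage could no longer be attributed simply to missing ligation. In DT40, the band can remain after extract activity has collapsed on days 2 to 3. The mismatch has no known explanation and reports conflict, so it should be checked in this line.

Sampling should therefore follow activity. Prepare whole-cell extracts from induced and control cultures daily through day 5 and on day 3.5, scoring apoptosis in parallel. Incubate 0.5 to 2 µg with 50 ng of linearized, cohesive-ended plasmid for one hour at 25°C, and compare the joined fraction with diluted control extract. Immunoprecipitation is unnecessary because LIG3 dominates this assay, despite the roles of LIG1 and LIG4 in cells. Collect DNA when joining is minimal and apoptosis still low, typically on days 3 and 3.5, without requiring the band to vanish.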